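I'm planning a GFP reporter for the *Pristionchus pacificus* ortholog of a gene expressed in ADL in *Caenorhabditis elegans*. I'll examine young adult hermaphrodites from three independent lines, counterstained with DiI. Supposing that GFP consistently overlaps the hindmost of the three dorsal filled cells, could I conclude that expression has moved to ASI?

Your inference treats the counterstain as a fixed reference while the species changes. Yet a probe's known targets reflect only what has been examined. Pharmacologists meet this with sensors for the signalling protein Gs, which also respond to Gq/11 activity, so one pathway gets credit for another's signal. In your comparison, the thing that has moved could be the dye, and you would announce evolutionary change where expression was conserved.

That is the likely outcome here. In *P. pacificus*, ASI apparently doesn't fill, while a more anterior cell with two cilia on a bulbous base, the putative ADF, does. The row still has three members, but they are most likely ADF, ASK and ADL, making your hindmost cell ADL.

Follow the GFP-positive axon. If it is ADL's, it should bypass the amphid commissure, enter the nerve ring laterally and split dorsally and ventrally. Trust that route over cilium number, because ADL has one cilium in this species and two in *C. elegans*. If the route matches, report conserved expression in ADL.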